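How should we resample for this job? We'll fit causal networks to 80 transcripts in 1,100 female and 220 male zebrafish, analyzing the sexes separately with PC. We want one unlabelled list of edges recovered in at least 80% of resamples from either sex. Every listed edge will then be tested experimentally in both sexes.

Mixing sexes can create spurious associations, but your separate fits avoid that. The lopsided numbers also catch the eye, since a bigger sample exposes weak shared effects and makes them look exclusive. Anyone ranking sex-specific edges would need to choose by direction: full-size bootstraps for female-only edges, and females subsampled to 220 for male-only ones.

Some shared edges may well pass your threshold only in females. But your list doesn't record which sex supplied an edge, and each gets the same experiment whether it passed once or twice. No false claim of specificity can result.

Use the ordinary bootstrap. Repeatedly draw 1,100 females and 220 males with replacement, fit each, and keep every edge that reaches 80% in either.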